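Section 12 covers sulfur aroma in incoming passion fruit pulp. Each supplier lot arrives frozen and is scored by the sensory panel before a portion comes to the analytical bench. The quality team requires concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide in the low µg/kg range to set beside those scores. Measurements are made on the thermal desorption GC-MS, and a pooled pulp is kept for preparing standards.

1. Select one thin-film SPME device and one glass-jacketed PDMS stir bar, for surface area and capacity respectively. Do not substitute steel-cored probes. They can fail to detect methanethiol, even when carbon-loaded, and may give misleadingly high polysulfides.
2. Clear residues under nitrogen at 230 °C, allowing one hour for new devices and three for used ones.
3. Enclose 3 g of pulp and internal standard in a 20 mL vial. Mount both devices in the headspace at a set depth to keep uptake consistent.
4. Keep the vial static at 40 °C for 150 minutes, because shorter or cooler extraction can reduce recovery.
5. Desorb the pair together, splitless, up to 240 °C onto Tenax TA at −10 °C, so both loads enter one injection.
6. Calibrate in pooled pulp to allow for matrix effects, confirming levels under 5 µg/kg with spikes.
7. Validate before reporting, since performance varies among laboratories. A methanethiol-only spike near 10 µg/kg should raise only its own peak. Stronger or mixed spikes can mask failure.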